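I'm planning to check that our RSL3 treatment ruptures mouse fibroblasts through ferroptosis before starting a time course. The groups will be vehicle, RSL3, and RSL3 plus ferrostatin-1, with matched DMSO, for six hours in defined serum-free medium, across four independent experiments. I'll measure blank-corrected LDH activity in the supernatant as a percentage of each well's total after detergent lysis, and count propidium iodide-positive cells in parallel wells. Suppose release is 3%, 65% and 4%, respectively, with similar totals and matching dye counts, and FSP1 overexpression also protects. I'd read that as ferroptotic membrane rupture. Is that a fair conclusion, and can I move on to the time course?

LDH is a large cytosolic enzyme, so a rise in release from 3% to 65% points to substantial loss of plasma membrane integrity, provided the assay reports the enzyme faithfully. Serum can contribute its own LDH, but this medium is serum-free and the readings are blank-corrected. Differences in cell number are handled by expressing release against each well's total. A compound could inhibit LDH or interfere with the detection chemistry, which would matter most if it made ferrostatin-1 look protective. That would also alter the detergent totals, however, and those are similar. The matching propidium iodide counts confirm the damage and the rescue by a method that needs no enzyme activity.

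Neither readout identifies the death pathway, since necroptosis, late apoptosis and simple chemical injury can all make cells leak. The attribution therefore rests on the interventions. RSL3 inhibits GPX4, but it is an electrophile with other targets, so killing alone would be ambiguous. Ferrostatin-1 traps lipid radicals and returns release to within one percentage point of vehicle, leaving little room for rupture that is independent of lipid peroxidation. Matched DMSO excludes the solvent as the source of the difference.

An unrelated protective action of ferrostatin-1 is conceivable, but it would not explain why FSP1 overexpression also works. FSP1 regenerates radical-trapping quinones independently of GPX4, so a chemical and a genetic intervention converge on the same process. An iron chelator or a lipid oxidation probe would add description, but neither is likely to change that reading. The single six-hour endpoint cannot say when rupture begins or how long protection lasts, but you are claiming neither, and timing is the purpose of the next experiment.

If the results come out as you describe across the four independent experiments, ferroptotic membrane rupture is a fair conclusion for these cells under these conditions. Go ahead with the time course as planned.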